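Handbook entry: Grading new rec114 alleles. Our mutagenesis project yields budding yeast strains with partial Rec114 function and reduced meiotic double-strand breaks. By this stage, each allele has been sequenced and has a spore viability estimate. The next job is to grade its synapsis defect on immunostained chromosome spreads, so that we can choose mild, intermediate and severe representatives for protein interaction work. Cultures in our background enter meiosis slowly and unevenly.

1. Make isogenic homozygous diploids with functional NDT80 and no other prophase block. This matters most. Prolonged ndt80 arrest looks like a cure for asynchrony, but it can lift one low-break mutant from almost no synapsis to some in most nuclei and scarcely change another, scrambling the grades.
2. Sporulate everything at one temperature, since weak alleles may be cold sensitive.
3. Sample each strain over time and harvest at its peak of Red1 staining and synapsis, because timing can differ.
4. Stain for Red1 and Zip1, and choose at least 100 nuclei by Red1 alone. Red1 disappears by the first division, so it identifies prophase without lengthening it.
5. Divide the number showing two or more Zip1 lines by the number chosen. A lone line does not count, as it may be a polycomplex.
6. Check the order at adjacent time points to rule out a timing effect.

The arrest bias is known from spo11 hypomorphs held for long periods in the cold. Its extension to rec114 is an inference, which you can test with separate arrested cultures.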